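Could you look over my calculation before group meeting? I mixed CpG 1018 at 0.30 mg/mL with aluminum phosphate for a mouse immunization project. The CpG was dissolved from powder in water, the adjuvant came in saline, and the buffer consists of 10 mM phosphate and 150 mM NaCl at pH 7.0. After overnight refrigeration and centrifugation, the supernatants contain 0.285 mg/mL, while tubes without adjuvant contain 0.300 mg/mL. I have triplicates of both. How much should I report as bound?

The usual approach counts missing CpG as bound, and its flaw is that any other loss gets counted too. That matters when LDAO is present. At around 0.05%, this detergent can apparently precipitate CpG from clear, neutral saline, including in the aluminum-free control. Findings differ among labs, so compare recovery with and without it if a future antigen stock brings some along.

Your ingredients include no detergent, and your control returns the whole dose. Go ahead with the ordinary calculation.

1. Use bound fraction = 1 − supernatant/control. Your values give 1 − 0.285/0.300 = 0.05, or 5%.
2. Calculate the uncertainty from both sets of triplicates. This deserves the most attention, because you are taking a small difference between similar readings.
3. Report the estimate with its confidence interval, buffer and adjuvant concentration. If the interval includes zero, say that binding was not distinguishable from zero.

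Such weak binding makes sense, since aluminum phosphate and CpG are both negatively charged at pH 7. You need no extra experiment before your meeting.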